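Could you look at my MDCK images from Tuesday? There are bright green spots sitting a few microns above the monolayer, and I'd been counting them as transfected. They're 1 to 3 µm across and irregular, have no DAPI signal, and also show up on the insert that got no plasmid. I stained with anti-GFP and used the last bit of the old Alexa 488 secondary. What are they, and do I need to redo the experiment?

From your description, they're almost certainly aggregates of the old Alexa 488 secondary, though I can't see the images here. They're too small to be cells, have no nucleus and appear without plasmid, so they shouldn't count as transfected. Precipitate collects at the bottom of the tube, which makes the last few microlitres the worst.

You probably don't need to redo the experiment. Recount Tuesday's images this way:

- Use only the slices through the monolayer, since a maximum projection of the whole stack puts the specks on top of the cells.

- Count a cell only if green fills a cell-shaped area with a DAPI-positive nucleus, or matches the expected location if your GFP is a fusion.

- Set the threshold on the no-plasmid insert and apply it to everything. That insert should now score essentially zero. For automated counts, excluding objects under about 5 µm across should remove most specks.

Replace the earlier counts, including any you've already plotted or shared, because the true efficiency will be lower.

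For the next stain, use fresh secondary, spin it at 10,000 g or more for 5 to 10 minutes at 4 °C, and pipette from the top. Dilute it about 1:500 to 1:1000 in filtered blocking buffer, wash three times for five minutes, and keep the membrane wet throughout.

Include a secondary-only insert too. If the spots vanish everywhere, the old tube was responsible. If they remain only where you used primary, spin the anti-GFP as well, and if they remain on both, make fresh block and buffers. A far-red secondary is a handy option, because real cells will usually show both native GFP and antibody signal.

I'd only restain if the specks hide too many cells to score, using a spare fixed insert if you have one. If the recount leaves no convincing positives, check a live well for native GFP next time, which will tell you whether the transfection or the staining failed.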